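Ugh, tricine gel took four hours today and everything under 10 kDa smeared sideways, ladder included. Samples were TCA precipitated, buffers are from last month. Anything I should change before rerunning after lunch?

Make fresh running buffers and clean up the samples. With the ladder affected too, I'd suspect the buffer or gel first, although sideways spreading also fits salt or leftover TCA, which can distort neighboring lanes.

- Use 0.1 M Tris, 0.1 M tricine and 0.1% SDS at the cathode, without adjusting the pH, and 0.2 M Tris-HCl, pH 8.9, at the anode. For precast gels, use the specified buffer. Check the inner chamber for leaks.
- Wash TCA pellets twice with cold acetone and dry briefly. If they're already in sample buffer and the bromophenol blue is yellow, add 1 M Tris base in 0.5 µL steps until blue.
- Load equal, small volumes and fill empty wells with 1x sample buffer.
- Run at 30 V until the samples enter the gel, then about 100 to 150 V for a minigel, keeping it cool. Four hours isn't unusual for tricine.
- Fix or transfer immediately, because small peptides diffuse quickly.

Put one ladder beside the samples and another several lanes away. If only the neighbor smears, the samples need more cleanup. If both do, recast with fresh gel buffer and APS, or borrow a precast gel.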